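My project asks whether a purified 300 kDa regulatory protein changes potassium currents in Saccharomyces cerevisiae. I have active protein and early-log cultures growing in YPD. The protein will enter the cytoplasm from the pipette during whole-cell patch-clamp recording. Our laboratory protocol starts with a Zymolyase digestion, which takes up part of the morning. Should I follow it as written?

Yes, keep the digestion. Removing the wall is needless when Xfect carries a protein into this yeast, because that peptide delivers large cargo to intact cells about as well as to spheroplasts. Your protein arrives through a patch pipette, however, and the glass must seal against bare plasma membrane. Digest the wall in osmotically supported buffer, wash gently, and select a clean protoplast. Form a gigaohm seal, break in, and allow time for the protein to diffuse inward. Compare the currents with recordings made using its storage buffer alone.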